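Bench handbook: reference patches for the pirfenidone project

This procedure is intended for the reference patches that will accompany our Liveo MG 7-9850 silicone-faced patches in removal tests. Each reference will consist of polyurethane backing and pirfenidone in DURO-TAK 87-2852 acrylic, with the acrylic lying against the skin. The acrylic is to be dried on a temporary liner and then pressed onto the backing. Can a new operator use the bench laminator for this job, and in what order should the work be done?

Yes, use the laminator. Pressing finished layers together causes trouble when separately prepared Liveo MG 7-9850 is put onto this pirfenidone acrylic. That silicone remains on the surface when the patch is peeled, which is why the silicone-faced version gets a sufficiently thick liquid coat cured in place. The reference patch has no silicone adhesive layer. Its only permanent joint is between acrylic and polyurethane, and lamination is the right way to make it.

1. Mix the pirfenidone into the acrylic solution according to the batch formula. An even mixture gives each patch the same drug concentration.
2. Cast a uniform film on the temporary liner. Thickness sets the amount of drug per unit area, and the liner carries the film until it can be transferred.
3. Dry at 30 °C for 10 minutes and then at 60 °C for 30 minutes. Use a solvent-safe oven, because the adhesive gives off flammable vapour.
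4. Lay the polyurethane against the exposed acrylic, starting at one edge, and feed the pair through the laminator. Working from one edge pushes air out ahead of the rollers. Leave any paper support on the backing during this step so that the film does not stretch.
5. Rest the sheet for at least 24 hours. Pressure-sensitive adhesives build their grip with time in contact.
6. Keep the adhesive face covered with a release liner. This face will touch the skin, and dust or fingerprints would reduce its tack.
7. Cut the references to the same dimensions as the silicone-faced patches. Matching shapes keep size from confusing the removal comparison.
8. Pouch and label the pieces with their construction and casting date, since the two versions look much alike.

Book the laminator and make the full set of references as planned.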